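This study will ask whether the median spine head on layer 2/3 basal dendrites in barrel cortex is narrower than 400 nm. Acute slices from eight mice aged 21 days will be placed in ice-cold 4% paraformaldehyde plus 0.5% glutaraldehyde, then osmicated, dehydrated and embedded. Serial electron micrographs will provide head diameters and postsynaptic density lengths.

Raw diameters alone could mislead, as this processing gives heads around a fifth narrower than high-pressure freezing, without detectably altering density length. Which width better reflects life is unresolved. We will therefore test the median both as measured and multiplied by 1.22, leaving densities unscaled. If the verdicts agree, raw values will be reported. If they conflict, we will compare fixed and frozen halves of tissue from several mice, since the effect is inconsistent across labs, and report the median before and after applying our own factor.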